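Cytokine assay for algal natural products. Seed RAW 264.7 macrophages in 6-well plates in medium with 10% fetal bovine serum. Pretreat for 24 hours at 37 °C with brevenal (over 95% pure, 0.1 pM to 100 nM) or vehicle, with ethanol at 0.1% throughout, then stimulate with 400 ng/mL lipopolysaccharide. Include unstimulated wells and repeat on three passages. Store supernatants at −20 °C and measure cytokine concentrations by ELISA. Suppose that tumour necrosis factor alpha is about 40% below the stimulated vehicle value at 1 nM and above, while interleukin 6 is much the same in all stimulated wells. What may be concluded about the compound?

The most obvious way for this result to mislead you would be for brevenal to reduce the number of secreting cells, which neither the vehicle nor the unstimulated wells would reveal. To explain the drop in tumour necrosis factor alpha (TNF), it would have to remove or disable roughly 40% of them. That should also lower interleukin 6 (IL-6), which comes from the same cells and accumulates later, yet IL-6 is unchanged. The survivors would have to raise their IL-6 output by about two thirds, and do so at every effective dose. A plateau from 1 to 100 nM also fits a saturable response better than increasing toxicity. Cell loss is therefore unlikely, although a viability count would be a simple way to document that.

That argument would fail if IL-6 only looked constant because its ELISA was saturated. This much lipopolysaccharide can produce concentrations above the top standard, so the supernatants will probably need diluting. However, off-scale readings are readily seen against the standard curve, and nothing you describe suggests them. With concentrations read within range, a 40% fall would be visible. Ethanol is matched throughout, and shared storage conditions give no reason for TNF to decay only in the treated samples.

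You may conclude that brevenal pretreatment reduces lipopolysaccharide-induced TNF release from RAW 264.7 cells by about 40% at 1 to 100 nM, while sparing IL-6 under these conditions. This is best read as a partial, selective effect on the inflammatory response, with general toxicity or a general shutdown of secretion being poor explanations. It does not yet identify the target, distinguish reduced TNF synthesis from reduced shedding, or establish anti-inflammatory activity in an animal.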